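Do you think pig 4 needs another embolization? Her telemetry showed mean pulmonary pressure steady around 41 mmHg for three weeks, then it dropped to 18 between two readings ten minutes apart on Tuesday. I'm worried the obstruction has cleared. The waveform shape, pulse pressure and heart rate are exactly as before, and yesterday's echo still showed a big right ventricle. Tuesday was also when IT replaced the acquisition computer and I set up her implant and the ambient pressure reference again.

No, this is almost certainly an offset introduced during Tuesday's setup. A real 23 mmHg fall in ten minutes would change the waveform and pulse pressure.

1. Check the ambient reference against a local barometer, including units. Use actual station pressure, because weather reports are corrected to sea level, which would explain your whole error at about 260 m elevation.
2. Compare the serial numbers, calibration values and zero offsets for both implant and reference with the old configuration. Ask IT not to wipe that computer.
3. If neither explains it, compare the implant with a freshly zeroed right heart catheter.

Once you've established the offset, correct the readings since Tuesday, keeping the raw files, and check any other pigs sharing that reference.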